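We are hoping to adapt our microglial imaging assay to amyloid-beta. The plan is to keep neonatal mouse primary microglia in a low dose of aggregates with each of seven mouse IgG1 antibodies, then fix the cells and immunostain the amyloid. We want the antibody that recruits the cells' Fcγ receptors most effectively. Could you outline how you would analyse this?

The customary analysis treats more staining as more uptake, but it overlooks the cargo that cells destroy during the incubation. With low-dose insoluble tau in these same cells, active mouse IgG1 antibodies reduce staining. For one of them, cutting off Fcγ receptor engagement is known to take staining to about twice the tau-only level, so brightness gives the reverse of the right order. Those effects concern tau, and amyloid-beta may behave differently, so let receptor blockade set the direction of your score.

1. Include a matched isotype control in every cell preparation.
2. Test the complexes with and without anti-CD16/CD32. The tau conditions are a starting point: about 3 µg/ml, added 1.5 hours early and again alongside the complexes.
3. At your normal endpoint, stain with a non-mouse antibody to a distant epitope and measure spot area per viable cell.

Should blocked cells be dimmer, go ahead with brightness. Should they be brighter, compute 1 − candidate/isotype, name it net lowering of amyloid staining, and favour antibodies whose strong lowering is undone by blockade.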